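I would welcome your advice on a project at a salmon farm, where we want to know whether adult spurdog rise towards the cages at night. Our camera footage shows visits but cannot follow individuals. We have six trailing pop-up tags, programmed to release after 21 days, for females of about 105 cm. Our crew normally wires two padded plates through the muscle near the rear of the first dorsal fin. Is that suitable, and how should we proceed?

The usual muscle attachment has one relevant weakness, which is that its wires can slowly migrate through the thin tissue and let the tag go after about six or seven months. For year-long tracking, that is the reason to put the front wire through the cartilage at the base of the first dorsal spine. Your tags come off after three weeks, months before such losses would be expected, so use the placement your crew knows.

Set a padded plate on each flank, clear of the fin spine. Pass two parallel hollow needles through the muscle beneath the fin, staying above the vertebral column, then pull the wires through and secure the plates. Give the harness enough length to keep the tag off the fin, but little more, particularly with nets and moorings nearby.

Collect the tags after release if you can, so that you have the full depth records, and note the cause of any early ending as you normally would. Then compare day and night depths within each shark against the depth of the cages.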